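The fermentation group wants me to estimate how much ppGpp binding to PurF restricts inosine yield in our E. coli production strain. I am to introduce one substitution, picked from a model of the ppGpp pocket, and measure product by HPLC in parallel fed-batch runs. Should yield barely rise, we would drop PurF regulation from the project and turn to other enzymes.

An unchanged yield could simply mean that my substitution left regulation working. RNA polymerase Site 1 is my warning: its established allele, possibly still binding ppGpp, causes much less DNA damage sensitivity than the guanine-pocket allele KIDQ.

I will purify both PurF versions and compare radiolabeled ppGpp binding. I will also measure activity with and without ppGpp, to catch residual inhibition or damaged catalysis. If binding survives, I will try altering the guanine contacts and retest. Only an active variant with confirmed loss of binding will go into the fermenters.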